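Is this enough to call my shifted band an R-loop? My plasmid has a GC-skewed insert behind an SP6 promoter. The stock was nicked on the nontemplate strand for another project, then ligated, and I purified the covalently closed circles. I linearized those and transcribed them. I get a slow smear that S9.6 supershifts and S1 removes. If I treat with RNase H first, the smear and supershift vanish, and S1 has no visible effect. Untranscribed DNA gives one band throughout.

**Best answer:** What S1 finds after RNase H depends on whether the displaced strand pairs with the template again. If an R-loop begins at an open nontemplate nick, that strand is a loose flap and can fold up by itself. Digesting the RNA may then leave naked template, and S1 breaks more molecules, giving a band ending at the nick plus a downstream smear.

Your nick was sealed, though, and selecting closed circles excluded molecules that escaped ligation. Linearizing away from the insert does not put a free end back at the R-loop. You have an ordinary intact template, for which RNase H is expected to restore the duplex.

So yes, read it the usual way. The smear needs transcription, contains hybrid according to S9.6, contains single-stranded material according to S1, and resolves with RNase H. Together these support an R-loop. Keep your sequential digestion. For the figure, load equal amounts of DNA, include a mock incubation in RNase H buffer, and show the untranscribed lanes alongside at the same S1 dose.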